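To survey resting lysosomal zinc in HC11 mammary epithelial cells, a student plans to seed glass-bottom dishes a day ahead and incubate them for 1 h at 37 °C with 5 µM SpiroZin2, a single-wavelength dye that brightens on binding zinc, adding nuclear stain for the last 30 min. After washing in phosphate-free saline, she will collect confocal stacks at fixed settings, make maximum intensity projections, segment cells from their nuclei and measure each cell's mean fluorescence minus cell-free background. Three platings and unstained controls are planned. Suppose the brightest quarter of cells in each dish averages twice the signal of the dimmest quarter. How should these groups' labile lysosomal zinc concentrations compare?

Let's follow the dye from the dish to the number. Every cell sees 5 µM SpiroZin2, but each takes up and retains its own amount. The dye collects in acidic vesicles, so a cell with more or larger lysosomes holds more, and washing removes a variable share. Before zinc has entered the argument, we already have cells with different amounts of fluorophore.

Next, some of that dye binds zinc and brightens, while the rest contributes a weaker signal. What we collect is the amount of dye multiplied by its average brightness, and one wavelength cannot separate those factors. Subtracting cell-free background leaves the zinc-free dye signal in place, and unstained controls only tell us about autofluorescence.

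Then we project the stack, keeping the brightest voxel in each column and discarding the others, and average over a cell outline that includes nucleus and empty cytoplasm. If lysosomes cover 10% of one outline and 20% of another, we can get about twice the signal from identical vesicles containing identical zinc. Spreading, clustering and segmentation all change that fraction.

Could these effects plausibly account for the whole result? We have picked the groups by brightness itself, and a cell-to-cell variation of only about 25–30% is enough to put the top and bottom quarters roughly twofold apart. That is quite ordinary for dye loading and lysosome content, and it would recur in all three platings.

So we cannot infer twice the zinc. The likeliest reading is that much of the spread reflects dye content and geometry, and the groups could have very similar concentrations. To find out, she should image the same cells again after a permeant chelator such as tris(2-pyridylmethyl)amine, and divide each cell's resting lysosomal signal by its own minimum. If the groups converge, the brightness gap was not zinc. A remaining gap would support a zinc difference, with a saturated maximum needed to quantify it.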